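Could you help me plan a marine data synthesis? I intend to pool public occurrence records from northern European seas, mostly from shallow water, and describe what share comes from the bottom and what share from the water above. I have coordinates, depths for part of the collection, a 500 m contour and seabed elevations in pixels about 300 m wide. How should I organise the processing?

Your two descriptions of the seabed will give very different losses. Only records reported below 500 m can fail the contour check, and very few do. Against individual pixels, expect about half of those with depths to lie beneath the seafloor. This varies between labs, so measure it: take a random sample with depths and count bottom-living and other taxa on either side of the pixel filter. Then run the contour check followed by the pixel check, allowing for reported accuracy. State each loss separately, and keep failures flagged in the dataset but outside your habitat shares.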